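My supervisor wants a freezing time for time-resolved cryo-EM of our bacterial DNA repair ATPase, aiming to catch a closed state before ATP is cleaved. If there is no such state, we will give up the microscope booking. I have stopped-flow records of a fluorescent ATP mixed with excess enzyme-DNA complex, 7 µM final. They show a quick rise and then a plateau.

I cannot cancel the booking on that plateau, because dimming from released product could offset brightening from closure. I will measure koff/kon for several labeled diphosphates, then repeat the experiment with a fast-binding, cleavable analog whose product Kd is well below 7 µM. If closure limits cleavage, their rates will match, so I also need the slow phase to survive with ATPγS carrying that dye, after checking that hydrolysis is negligible. Only then can I propose a freezing time, and it will apply to the analog I timed.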